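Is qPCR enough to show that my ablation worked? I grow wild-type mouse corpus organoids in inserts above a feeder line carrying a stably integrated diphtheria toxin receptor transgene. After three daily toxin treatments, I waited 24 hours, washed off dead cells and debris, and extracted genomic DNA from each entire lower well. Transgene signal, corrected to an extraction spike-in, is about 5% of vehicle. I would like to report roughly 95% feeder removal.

Yes, report approximately 95% removal, calculated as 1 − (treated copies per well ÷ mean vehicle copies per well). Include the spread across independent cultures, and make sure the treated samples fall within your standard curve.

The time to distrust an ablation qPCR is when survivors can change how much target they contain. In the corpus of Lgr5-DTR mice, for instance, Lgr5 mRNA may stay at control levels after repeated dosing even though chief cells have nearly vanished. Neighboring cells seem to increase transcription, which is why counting cells stained for gastric intrinsic factor is preferred there. That observation has limited support and isn't consistent across labs, so test it against staining if you move into mice.

Your template is genomic DNA. A surviving feeder gains no transgene copies by transcribing more, and wild-type cells have none to contribute. Copy number therefore follows feeder number closely enough for your purpose. Any dead-cell DNA that escaped washing would make your estimate slightly conservative.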